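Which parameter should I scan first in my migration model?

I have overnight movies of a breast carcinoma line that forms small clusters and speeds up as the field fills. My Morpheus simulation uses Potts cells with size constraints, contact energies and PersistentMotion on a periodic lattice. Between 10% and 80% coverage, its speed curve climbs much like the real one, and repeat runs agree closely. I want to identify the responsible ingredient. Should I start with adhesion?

Hold off on the scan until you know that the climb occurs in unbroken cells. A Potts cell is only a collection of pixels sharing an ID. Under propulsion it can come apart and filter through cells that ought to stop it, while its centroid draws a convincing track. Repeat runs agree because they share the defect.

1. Replay the 80% run with a different colour for each ID. Count connected components per cell, joining pieces that meet across the periodic edges. Plot the fraction of cells with multiple components against coverage.

2. Add ConnectivityConstraint and redo every coverage, leaving everything else alone. This is the decisive comparison, because a climbing curve can turn into a falling one.

3. The constraint rejects moves, so make sure a solitary cell still crawls realistically. Recalibrate if needed, and repeat over plausible propulsion strengths and contact energies. The size and range of the artefact are not established, so you need your own measurements.

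4. If the climb goes away with the fragments, regard it as artificial. If it remains, remove adhesion and the other ingredients one at a time.

5. Compare more than speed with your movies. Use each field's observed density, drop equilibration, and measure displacement over about 50 Monte Carlo steps to suppress jitter. From unit movement directions e, calculate C(τ) = ⟨e(t)·e(t+τ)⟩. Fit φ·exp(−τ/τp) without lag zero and inspect the fit. Rising speed without rising persistence time τp is a warning. Compare clustering and neighbour alignment too, although poor models also make local streams.

If whole cells cannot match your data, look to the movies for missing behaviour. Pseudopods that pull and adhere at their tips are a candidate, though support is qualitative and limited to one line. Even a good match leaves soluble signals to be tested at the bench.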